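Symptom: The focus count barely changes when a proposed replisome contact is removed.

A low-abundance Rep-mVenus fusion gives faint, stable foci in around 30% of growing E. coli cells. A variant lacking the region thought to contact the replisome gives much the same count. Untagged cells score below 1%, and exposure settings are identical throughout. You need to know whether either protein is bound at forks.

Make and score an mVenus-only strain, retaining the rep transcription and translation signals. Free fluorophore can produce this many seemingly anchored foci, which untagged cells cannot reveal, so both counts may be background. This is not seen on every setup, so verify it on yours. Accept fork binding only where a fusion reproducibly outscores both that strain and non-replicating fusion cells. Find your sensitivity using tagged replisome subunits of established stoichiometry. If neither fusion shows an excess, record binding as undetected at that number of copies per fork, while allowing that sparser or briefer binding may occur.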